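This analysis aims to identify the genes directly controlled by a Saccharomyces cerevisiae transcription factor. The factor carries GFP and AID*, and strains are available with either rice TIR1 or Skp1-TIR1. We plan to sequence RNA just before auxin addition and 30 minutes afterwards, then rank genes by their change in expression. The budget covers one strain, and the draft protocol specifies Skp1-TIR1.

The gene list depends on the factor being gone at 30 minutes, so we will choose the receptor before sequencing. Although tethering Skp1 should assist ligase assembly and helps in fission yeast, it can slow degradation in S. cerevisiae. At moderate expression, expect nuclear clearance in about two hours with the fusion and twenty minutes with plain TIR1. The draft could therefore make real targets look unresponsive.

Plain TIR1 on a medium-strength promoter will be our default. It may remove about a third of the factor beforehand, whereas the fusion largely preserves it. We will calculate leak = 1 − F(receptor)/F(no receptor) from background-subtracted fluorescence of identically tagged, untreated strains.

These expectations come from limited reporter work. We will therefore add 1 mM NAA in early log phase and follow F(t)/F(0) every few minutes, including in a treated receptor-free control. We will also compare uninduced expression with an untagged strain. If basal loss disturbs transcription, we will try an N-terminal Cup1-AID* tag, provided that terminus is dispensable, and recheck clearance.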